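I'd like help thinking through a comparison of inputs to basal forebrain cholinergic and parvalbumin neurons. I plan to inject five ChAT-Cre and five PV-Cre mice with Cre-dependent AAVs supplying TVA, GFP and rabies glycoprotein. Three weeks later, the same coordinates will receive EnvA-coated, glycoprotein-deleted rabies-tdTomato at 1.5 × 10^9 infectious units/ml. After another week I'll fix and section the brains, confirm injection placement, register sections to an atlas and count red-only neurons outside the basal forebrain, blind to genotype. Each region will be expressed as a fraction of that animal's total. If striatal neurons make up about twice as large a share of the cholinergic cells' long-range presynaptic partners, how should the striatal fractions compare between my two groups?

Your comparison relies on rabies entering only cells that you have given TVA. EnvA targeting depends on mammalian neurons lacking that avian receptor, and mouse basal forebrain is no exception. A stock can carry residual particles with the native coat, which could label projecting neurons directly, but these are normally rare in a properly pseudotyped preparation, even at your titre. They would need to supply a substantial share of your counts to matter. As a rough illustration, true fractions of 30% and 15%, mixed with 10% background of intermediate composition, still give a ratio near 1.9. A Cre-negative injection would confirm that background is small.

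Trace Cre-independent TVA expression can also produce red-only cells. However, these lie mainly around the injection and generally have too little glycoprotein to support spread, so counting outside the basal forebrain removes most of them.

The method also assumes that starters belong to the intended population. Neighbouring striatum contains cholinergic interneurons, and the globus pallidus contains parvalbumin neurons with heavy striatal input. Appreciable spill could distort either group, but it would be visible as misplaced double-labelled cells when you check placement, so it shouldn't be a hidden bias.

With starters confined to the basal forebrain, expect the striatal fraction in ChAT-Cre mice to be about twice that in PV-Cre mice. Dividing by each animal's total largely removes differences in starter number and overall labelling efficiency. The result describes the relative share of labelled input neurons, rather than their absolute number or synaptic strength.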